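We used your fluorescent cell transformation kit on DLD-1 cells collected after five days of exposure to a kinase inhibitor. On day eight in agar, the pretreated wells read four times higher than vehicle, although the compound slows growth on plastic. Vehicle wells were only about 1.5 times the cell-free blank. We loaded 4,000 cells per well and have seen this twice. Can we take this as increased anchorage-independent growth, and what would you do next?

Not yet. The increase may be real, but vehicle wells at 1.5 times blank are too close to background for a reliable ratio. DLD-1 normally grows well in agar, so my first suspicion is an underperforming control.

After five days, vehicle cultures may have been overconfluent and depleted while the inhibited ones stayed healthy. Seed them more thinly so both arms are harvested at 60 to 70% confluence. Also cool the agar mixture to 37 to 40°C before adding cells, and alternate the plating order.

Did you treat in reduced serum? Several days of that may suppress the control's growth even in full-serum agar, though this is uncertain for DLD-1. If you did, run both arms in your treatment serum and in 10%. An advantage only after low serum could mean the inhibitor preserved an existing ability.

Next, consider unequal starting signal. Inhibitor-treated cells can be larger or polyploid, giving more fluorescence per cell, and clumps distort counts. Read a duplicate plate on day zero, and include compound in cell-free wells to check its fluorescence.

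The quickest check is to inspect the wells before lysis. Dark single cells in vehicle wells suggest damage, similar colonies in both arms suggest a readout effect, and more colonies alongside a healthy control support real growth.

I would repeat with 2,000, 4,000 and 8,000 viable cells per well, comparing blank-subtracted day eight signal with day zero. Add an arm given 48 to 72 hours of drug-free recovery, since rebound after washout can be transient. If vehicle grows well and the advantage persists, confirm it by counting colonies at two to three weeks, which also works if fluorescence stays weak.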